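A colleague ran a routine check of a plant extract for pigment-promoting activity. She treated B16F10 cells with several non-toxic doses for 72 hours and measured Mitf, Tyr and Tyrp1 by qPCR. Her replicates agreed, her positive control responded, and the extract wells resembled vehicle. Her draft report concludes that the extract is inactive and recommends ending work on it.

The data support only "no induction alone, potentiation untested". Her cultures had no keratinocyte input for an extract to enhance, whereas her control supplied its own stimulus. She should find the highest αMSH concentration that leaves the cells at baseline, trying about 0.2 nM first, and rerun the extract with and without it. If the combination exceeds low αMSH alone while plain extract stays flat, she has a potentiator. Keratinocyte co-culture is an alternative, though possibly less sensitive. How often retesting changes the verdict is unknown, but it should precede rejection.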